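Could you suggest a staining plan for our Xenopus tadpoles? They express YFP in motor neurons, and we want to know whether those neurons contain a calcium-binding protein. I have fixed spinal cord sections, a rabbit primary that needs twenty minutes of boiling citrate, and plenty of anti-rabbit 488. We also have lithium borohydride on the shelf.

The customary plan is to boil, perhaps bleach, and reuse green. However, YFP can survive both treatments in zebrafish retina, and here that would make motor neurons glow without any target. Buy a far-red secondary and let YFP mark the neurons. Accept staining only if it vanishes in transgenic sections without primary. Findings on survival are inconsistent, so test your tadpoles by photographing unstained sections before and after treatment at the intended exposure. Use your 488 only if they end up as dark as treated non-transgenic siblings.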